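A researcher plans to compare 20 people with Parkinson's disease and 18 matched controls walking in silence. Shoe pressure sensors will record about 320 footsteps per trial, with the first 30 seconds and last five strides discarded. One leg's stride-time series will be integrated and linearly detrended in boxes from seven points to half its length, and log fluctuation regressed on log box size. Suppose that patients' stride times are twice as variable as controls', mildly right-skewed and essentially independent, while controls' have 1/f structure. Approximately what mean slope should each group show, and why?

I'll start with how much data reaches the analysis. About 320 footsteps gives 160 strides for one leg, and removing 30 seconds and five more strides leaves roughly 125 to 130. The boxes therefore run from 7 to about 64 points, just under a decade of scale.

Could the patients' wider, skewed distribution raise the slope and imitate long-range correlation? Doubling the variability doubles the fluctuation at every box size, which lifts the log-log line without tilting it. Skew doesn't supply any memory either. When I sum independent values with finite variance, the variance of the sum grows in proportion to their number, whatever the distribution's shape, so fluctuation grows as the square root of box size. A few enormous values, such as freezing episodes, could distort a record this short, but mild skew is far from that. Shuffling each patient's strides should leave the group's mean slope essentially unchanged, while shuffling the controls' should bring theirs down to the same level.

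I also wonder about the short series, since the largest boxes fit only twice. That makes individual slopes noisy, by roughly 0.1 to 0.15, and can bias them by a few hundredths. With 18 to 20 people per group, though, the uncertainty in each mean is only around 0.03, far too small to obscure the difference between independent and 1/f series.

So I expect a mean slope of about 0.5 in the patients and about 1.0 in the controls. The patients' independent stride times integrate to a random walk, with square-root scaling. For the controls, the slope is (β + 1)/2, where the spectral exponent β is 1, so fluctuation grows roughly in proportion to box size. The difference reflects the sequential ordering of the strides.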